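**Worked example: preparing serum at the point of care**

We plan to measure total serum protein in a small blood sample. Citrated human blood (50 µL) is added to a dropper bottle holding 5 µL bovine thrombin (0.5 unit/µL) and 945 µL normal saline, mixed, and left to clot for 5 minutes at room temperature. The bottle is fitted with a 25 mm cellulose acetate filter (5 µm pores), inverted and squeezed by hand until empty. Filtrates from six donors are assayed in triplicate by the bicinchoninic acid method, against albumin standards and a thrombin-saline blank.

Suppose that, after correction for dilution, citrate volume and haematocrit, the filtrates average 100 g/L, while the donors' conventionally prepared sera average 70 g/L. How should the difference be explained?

Let's ask what bicinchoninic acid sees: copper reduced by any protein, whether or not it came from serum. Our blank covers thrombin, and unclotted fibrinogen could add only about 3 g/L. Glucose and other small reductants are too scarce to supply 30 g/L.

Red cells are a much bigger reservoir. Blood holds roughly 150 g/L haemoglobin, and at a haematocrit of 45%, our excess corresponds to about 16 g per litre of blood. We therefore need only about a tenth of the haemoglobin to reach the filtrate. That is quite plausible, because a flimsy, twentyfold-diluted clot traps cells poorly. Saline avoids osmotic lysis, but squeezing can rupture cells against the filter. Flexible red cells can also pass through 5 µm pores intact and then lyse in the alkaline reagent.

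The excess is most likely haemoglobin contamination, with true serum protein still near 70 g/L. We should spin some filtrate: a red pellet indicates escaped cells, while a pink supernatant absorbing near 415 nm indicates haemolysis. Filtering equally diluted serum should return about 70 g/L. Before using the device for total protein, we need gentler filtration and better cell retention, confirmed by measuring filtrate haemoglobin.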